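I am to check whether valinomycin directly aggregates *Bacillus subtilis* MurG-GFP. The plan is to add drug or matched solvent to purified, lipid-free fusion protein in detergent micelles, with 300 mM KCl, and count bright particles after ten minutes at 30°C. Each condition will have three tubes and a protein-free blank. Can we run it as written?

Counting bright spots gives me pause, since a protein can look aggregated when the membrane domains carrying it have merely gathered. In cells, valinomycin does that to MurG, probably through MreB, producing large foci while small ones survive. Lipid II binders give large foci too, which makes the leftover small spots and cytosolic signal the useful evidence there.

That route requires a membrane with domains to gather and a potential to lose. Our micellar preparation has neither, and contains no MreB. Extra particles could not be clustered membrane domains. I will run the plan unchanged, subtract the blanks, and compare particle counts between drug and solvent.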